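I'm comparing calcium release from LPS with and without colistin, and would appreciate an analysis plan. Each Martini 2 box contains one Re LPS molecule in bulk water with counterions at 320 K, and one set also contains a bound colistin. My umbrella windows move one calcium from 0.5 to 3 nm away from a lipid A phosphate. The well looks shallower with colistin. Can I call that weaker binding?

Yes, provided the ordinary sampling checks pass. The case that needs extra care is a Martini 2 LPS membrane, where depleting a patch of calcium can freeze the packed sugars and the water between them, and colistin moves the onset. You have a single molecule in solution. There is no packed headgroup layer to seize up, so you can read the profiles in the usual way.

Begin by trimming the initial relaxation and verifying that adjacent distance distributions overlap. Check that colistin stays bound, and watch whether another calcium takes the vacated site, since that changes the process being measured.

Next, combine the windows with WHAM. If your coordinate is a three-dimensional distance r, add 2RT ln r to remove the radial volume contribution, unless your software already has. Align the curves on their long-distance plateaus and compare well depths, with errors from independent repeats or a block bootstrap.

A well that remains shallower beyond those errors supports weaker binding at that site. Keep the claim qualitative, because Martini 2 represents calcium crudely.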